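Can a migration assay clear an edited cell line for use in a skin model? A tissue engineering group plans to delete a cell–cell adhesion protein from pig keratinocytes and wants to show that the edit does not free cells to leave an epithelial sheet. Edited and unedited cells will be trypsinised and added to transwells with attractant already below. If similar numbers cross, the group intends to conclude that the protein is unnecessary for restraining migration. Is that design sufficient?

Counts in this design come from cells that were separated from their neighbours just before meeting the attractant. They describe dissociated cells, so a match alone cannot support a claim about restraint within a sheet.

The known example is NECTIN1 in serum-starved A375 human melanoma cells. Densely settled controls migrate less than knockouts, but sparse or unsettled controls migrate about as much, probably because they lack adherens junctions. Pig keratinocytes may differ, so check for the same risk as follows.

1. Seed both genotypes densely enough for neighbours to touch. The A375 conditions of 40,000 cells per 6.5 mm insert with 8 µm pores are a starting point.
2. Give half the inserts attractant immediately, and let the others settle first. This is the essential comparison. Try 12 hours without serum, and keep total starvation equal between the arms.
3. Inspect the supplements. Keratinocyte media often contain insulin or IGF1, which suppress junction formation in A375, so begin by leaving them out.
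4. At transfer, use spare inserts to confirm that controls are viable, stain for junctions and count cells that have already crossed.
5. Move the settled inserts over attractant. Allow the same migration time in both arms, long enough to give measurable counts. Melanoma lines need 6 to 24 hours.
6. Subtract cells that crossed before transfer, and compare absolute counts.

If settling reduces control migration and opens a gap, the original design was hiding an effect, and the settled protocol should be used. If the same gap appears in both arms, the edit affects migration and settling is unnecessary.

If neither arm shows a gap, look at the controls. With junctions present and migration measurable, report a credible negative for those conditions. With no junctions, restraint by junctions remains untested, so find conditions in which the controls form them and repeat the comparison before clearing the line.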